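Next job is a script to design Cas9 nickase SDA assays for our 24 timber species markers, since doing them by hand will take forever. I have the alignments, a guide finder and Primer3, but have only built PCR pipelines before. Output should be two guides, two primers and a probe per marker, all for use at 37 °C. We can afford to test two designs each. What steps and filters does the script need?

Build the script around guide pairs, then construct the primers from the nick positions. Unlike in PCR, their locations are largely fixed, so Primer3 is mainly useful for thermodynamic checks, above all the Tm of each primer's 3′ overhang. Assuming the usual H840A nickase, Klenow exo-minus, Nb.BbvCI and gene 32 protein system, I would use these steps.

- Find windows conserved within each species but different in its relatives. Aim for amplicons of about 100 to 200 bp, favouring short ones because timber DNA is degraded.
- Enumerate guides on opposite strands with their NGG PAMs facing outward. Each nicks the non-target strand 3 nt from the PAM. Prefer 40 to 60% GC, and reject strong hairpins and off-target pairs.
- Reward species differences that destroy a PAM or alter the protospacer base next to it, since single mismatches farther away discriminate poorly.
- Build each primer from a validated 5′ tail containing the nicking site, about 16 nt complementary to the released flap, and a 3′ overhang into the adjacent duplex. Check that the copied tail will be nicked on the primer strand.
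- Extend each overhang until its own nearest-neighbour Tm exceeds 50 °C, an empirical cutoff that takes roughly 15 to 25 nt, or more if AT-rich. Klenow apparently stops at the opposite Cas9, so first-round strands pair only with the other primer's overhang, and gene 32 protein weakens that pairing. The flap segment's Tm matters little.
- Reject amplicons containing a BbvCI site in either orientation.
- Place a probe between the primers, ideally over diagnostic bases. Use a beacon that opens at 37 °C or a PNA probe, because Klenow exo-minus will not cleave TaqMan probes.
- Score hairpins and dimers using full-length oligos at 37 °C with your actual salt and magnesium. Penalise extendable 3′ dimers most, as those carrying nicking sites can amplify.

Export the two best designs with different guide pairs where possible, along with coordinates, overhang Tms and rejection reasons. AT-rich plastid markers may lack suitable PAMs, in which case try ITS or another locus.

Before ordering all 48, confirm that the script reproduces a working assay, which catches strand errors cheaply. Then pilot three or four markers against synthetic target, the closest relative, no-template controls and spiked wood extract.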